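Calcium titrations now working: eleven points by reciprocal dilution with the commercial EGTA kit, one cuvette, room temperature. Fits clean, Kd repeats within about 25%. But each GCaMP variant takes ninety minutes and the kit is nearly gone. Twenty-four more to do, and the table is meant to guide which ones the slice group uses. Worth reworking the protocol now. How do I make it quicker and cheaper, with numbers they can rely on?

Move to a plate reader with homemade calcium buffers, and measure at the slice group's recording temperature. Affinity shifts with temperature, pH and magnesium, so matching their conditions matters as much as tightening the fits. Standard kits omit magnesium, which can brighten calcium-free GCaMP severalfold without changing its maximum. Even point mutants can differ in this, so magnesium-free Fmax/Fmin can hide your best variant.

Make two large stocks, one with 10 mM EGTA and one with 10 mM CaEGTA, both in 100 mM KCl and 30 mM MOPS, at pH 7.2 at that temperature. Match calcium to EGTA by the pH-metric method, since EGTA is rarely fully pure and small mismatches distort the top points. Take particular care over pH, because 0.1 unit shifts free calcium by roughly 50%. Mix your eleven ratios once in bulk, add magnesium to about 1 mM free, recheck pH and calculate free calcium with MaxChelator. Add a twelfth, saturating point.

In black 96-well plates, put 5 µL protein into 195 µL buffer for about 0.2 to 0.5 µM final, keeping chelators and strong buffer out of the protein stock. Seal, equilibrate for 15 minutes and read at about 485/520 nm at fixed gain. Three variants plus the parent, in duplicate, fill a plate, so eight plates cover the remaining variants in about a day. Rerun the finished ones too, including any that looked unremarkable. Without a reader, the same premixed buffers still make cuvette work cheap.

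Spend the remaining kit on validation, running the parent in both buffer sets at room temperature without magnesium. Agreement within your current 25% is good enough to proceed.

Report Kd, Hill coefficient, Fmax/Fmin and brightness, all with magnesium present, along with the conditions and Kd relative to the same-plate parent. Include the sensor the slice group already uses, repeat on a second day, and treat Kd differences below about 1.5-fold as ties. Cytosolic magnesium is only roughly known, so check that the leaders keep their Fmax/Fmin ranking at 0.5 and 2 mM. Before they commit, measure off-rates for the best three to five by stopped-flow with magnesium, or compare them in stimulated neurons, because equilibrium curves won't tell them which can follow spikes.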